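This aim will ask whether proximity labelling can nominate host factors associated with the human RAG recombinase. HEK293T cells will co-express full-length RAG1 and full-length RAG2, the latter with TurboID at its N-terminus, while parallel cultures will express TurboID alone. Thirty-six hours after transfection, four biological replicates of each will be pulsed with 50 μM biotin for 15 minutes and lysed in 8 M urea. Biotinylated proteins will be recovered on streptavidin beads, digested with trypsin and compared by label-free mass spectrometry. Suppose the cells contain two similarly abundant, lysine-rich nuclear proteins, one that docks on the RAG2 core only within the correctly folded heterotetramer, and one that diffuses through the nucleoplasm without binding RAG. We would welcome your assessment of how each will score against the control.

Let's first ask whether the docking site exists. TurboID adds about 35 kDa, but RAG2 generally tolerates sizeable N-terminal fusions, so wholesale misfolding is unlikely. A recombination reporter would confirm activity.

Now we compare labelling rates. One ligase within 10 nm corresponds to roughly 400 μM locally, against perhaps 1–10 μM for free TurboID. Some RAG2 will lack RAG1, and some partner will be unbound, but even 10% partner occupancy gives roughly four- to fortyfold the background exposure. Fifteen minutes should label docked molecules well without saturating the bystander pool, and biotin in the medium is in vast excess. Only occupancy around a percent or less would erase the advantage.

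We also need to consider location. RAG2 is nuclear, whereas free TurboID spreads through the cell. If the nucleus occupies a third to half of the volume, bystanders could gain roughly two- to threefold at equal expression. Free TurboID usually expresses better, which offsets that bias.

We therefore expect the docking protein to score as clearly enriched, with its covalent biotin surviving urea lysis. The diffusing protein should appear in both samples, near or below parity, with at most modest enrichment. The comparison should separate them, provided we don't treat small ratios as evidence of binding.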